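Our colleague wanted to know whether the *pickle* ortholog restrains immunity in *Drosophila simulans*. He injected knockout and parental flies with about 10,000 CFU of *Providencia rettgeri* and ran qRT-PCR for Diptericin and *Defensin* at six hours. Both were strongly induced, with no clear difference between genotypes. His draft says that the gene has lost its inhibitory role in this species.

Measure *Attacin D* before drawing that conclusion. In *D. melanogaster*, where Pickle is an inhibitor, his two markers could give this same answer. Diptericins can miss inhibitor loss entirely at this dose and time, perhaps because induction is already maximal. *Defensin* receives Toll as well as Imd input in this infection, which hides a repressor of transcription driven by Relish alone. *AttD* depends only on Imd there and can still rise.

He should report *AttD* as 2^(−ΔΔCt) relative to infected parental flies, with unchallenged flies of both genotypes alongside, and confirm any increase by rescue.

The marker itself needs checking, because results are mixed across labs and may not transfer between species. Pathway dependence also changes with the stimulus. Using his exact challenge, he should ask whether induction disappears without *Relish* and persists without *spätzle*. Ideally, he should also show that removing *pirk* pushes the transcript above parental levels. If it does not, he needs another transcript or a lighter inoculum before a negative result can support his claim.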